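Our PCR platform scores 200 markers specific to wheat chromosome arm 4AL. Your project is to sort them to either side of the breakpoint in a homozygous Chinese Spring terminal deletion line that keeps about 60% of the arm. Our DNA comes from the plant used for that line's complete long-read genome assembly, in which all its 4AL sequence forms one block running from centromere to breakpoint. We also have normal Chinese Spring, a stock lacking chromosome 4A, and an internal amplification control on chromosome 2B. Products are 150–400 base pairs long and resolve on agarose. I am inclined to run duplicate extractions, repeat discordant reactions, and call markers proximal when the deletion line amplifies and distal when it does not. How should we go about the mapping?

Each call rests on a band being present or absent on agarose, so the first question is whether an empty lane really means missing DNA. Poor template or a failed reaction would also remove the 2B product, while a failed primer pair would give nothing in normal Chinese Spring. That leaves sporadic dropout. Even at an illustrative 2% per reaction, two independent failures would occur once in 2,500 markers, or less than 0.1 times across our 200, and single failures will be repeated. Products of 150–400 base pairs also tolerate moderately sheared DNA.

A band could mislead us if it came from elsewhere in the genome. Wheat is hexaploid, and 4AL carries segments translocated from 5AL and 7BS, so related copies could make a deleted marker appear retained. However, those copies would also amplify in the stock lacking 4A. A product present in normal Chinese Spring and absent from that stock depends on 4A, so the existing controls settle this.

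The largest step is from retained or missing to proximal or distal. That holds only if the line has lost one terminal piece. Deletion stocks can carry additional internal losses or rearrangements, which would make a proximal marker vanish or preserve a distal one. Here, though, the complete assembly puts all the remaining 4AL sequence in a single block from centromere to breakpoint. Our DNA comes from that very plant, so variation within the seed stock cannot separate the assembly from our template. Homozygosity also means there is no intact 4A to supply distal products. We need not expect exactly 120 proximal calls, since markers are rarely spread evenly along an arm.

We can confidently go ahead as proposed, running duplicate extractions with the existing controls and repeating discordant reactions. Markers that amplify in the deletion line are proximal, and those that do not are distal.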